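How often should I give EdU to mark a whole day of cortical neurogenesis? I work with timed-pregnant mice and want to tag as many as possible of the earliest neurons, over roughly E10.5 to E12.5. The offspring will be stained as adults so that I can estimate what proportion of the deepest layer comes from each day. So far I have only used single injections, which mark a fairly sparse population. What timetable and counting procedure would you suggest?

Most people would start by injecting every three or four hours so that no S phase is missed. That can leave you without adults to count, because pups are stillborn or abandoned. Survival has to set the timetable, and tolerance appears to vary from one embryonic day to the next.

1. Use sturdy mothers such as ICR females, and bring in any transgene through the father.
2. Assign each 24-hour window to different dams.
3. For E11.5–E12.5, inject 15 mg/kg intraperitoneally four times, six hours apart. With noon on the plug day as E0.5, that means noon on E11.5, 18:00, midnight and 06:00. This is the crucial choice, since six doses at four-hour intervals can cost almost every pup here.
4. For E10.5–E11.5, six such doses four hours apart are usable, but expect to lose around four pups in ten.
5. Take pilot litters through birth and nursing, logging stillbirths and abandonment. If losses are heavy, inject fewer times and further apart. Simply shrinking each dose is untested, because handling stress may contribute alongside EdU toxicity.
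6. At birth, compare labeled subplate cell density with a single-injection control. Expect about a fivefold gain from four doses and about sixfold from the earlier six.
7. In adults, calculate coverage as cells positive for both EdU and NeuN divided by all NeuN-positive cells in the layer. For layer 6b, use the 50 µm band above the white matter. Count several rostrocaudal levels, since one region can overstate the cortex-wide value.

If the two windows add up to nearly 100%, that is encouraging but does not prove saturation. Dividing progenitors hand on label, so the windows can overlap.

These schedules rest on one maternal strain and one dose, and there is no firm survival figure for the four-dose version. Repeat the pilot if you change strain, stage or analog.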